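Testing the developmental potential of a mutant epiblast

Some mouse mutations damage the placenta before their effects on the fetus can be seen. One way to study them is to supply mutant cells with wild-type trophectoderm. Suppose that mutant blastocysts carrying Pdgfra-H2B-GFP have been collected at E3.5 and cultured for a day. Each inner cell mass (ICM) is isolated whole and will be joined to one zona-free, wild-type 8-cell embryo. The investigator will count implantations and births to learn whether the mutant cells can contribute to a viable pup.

Attach each ICM by its primitive endoderm (PE), leaving the epiblast pointing away from the host. An ICM of this age cannot make trophectoderm and depends on the host to enclose it. PE that faces outward remains on the surface, where trophectoderm belongs. Such embryos can cavitate and implant but fail before term, so haphazard pairing produces losses that could be blamed on the mutation.

1. Find the GFP-positive PE layer under a fluorescence stereomicroscope.
2. Place the ICM and host, apart, in M2 with 300 µg/ml phytohaemagglutinin.
3. Turn the green face towards the blastomeres and nudge until they adhere.
4. Rinse in M2, move to KSOM under oil, and confirm that the ICM has not rolled.
5. After about 24 hours, transfer to the oviducts of day-one pseudopregnant females.

The evidence for this method is limited, and a mutant may behave differently. First culture mutant and control pairs for 48 hours and stain for CDX2. Continuous trophectoderm should cover every donor cell. Surface GFP marks failed enclosure, however well the embryo has expanded.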